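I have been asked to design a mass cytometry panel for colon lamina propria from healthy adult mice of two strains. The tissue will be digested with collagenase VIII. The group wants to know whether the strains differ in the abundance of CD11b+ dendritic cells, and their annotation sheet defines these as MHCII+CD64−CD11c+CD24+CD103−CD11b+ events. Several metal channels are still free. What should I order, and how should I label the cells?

I should order CD14 and CD26 on separate metals and use them together to split that population. Changing the instrument does not change which cells fit the definition. In Liberase digests of healthy mouse colon, it covers CD14−CD26+ conventional dendritic cells (DCs), CD14+CD26+ DCs and CD14+CD26− macrophages. Those macrophages lack CD64, F4/80 and CD88, so the sheet would call them DCs. If I removed everything CD14+, I would lose real DCs with them.

The pattern is not established for our enzyme, so I need to pilot a few samples, with a CD26 isotype control. I will take live MHCII+ cells, exclude Ly6C+, CD64+ and CD88+ events, gate CD11c+CD24+ and then CD103−CD11b+, and plot CD14 against CD26. Conventional macrophages will show me whether the CD14 stain works.

If they stain well and CD14+ cells are negligible in my gate, I will keep the sheet's definition for this preparation. Otherwise, I will count the three populations separately in every mouse, using matching colon regions from both strains.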